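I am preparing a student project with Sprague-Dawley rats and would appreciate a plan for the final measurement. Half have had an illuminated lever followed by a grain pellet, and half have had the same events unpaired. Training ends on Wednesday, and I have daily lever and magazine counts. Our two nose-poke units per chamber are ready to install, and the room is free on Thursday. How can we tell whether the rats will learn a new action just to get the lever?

Thursday's session is a reasonable plan. I would ask for about four daily tests if the lever had predicted ethanol, because a first test can then miss a preference that appears on only some later days, sometimes solely in rats that engage the lever. Exploration of unfamiliar holes has not been proved responsible, and brief habituation does not reliably prevent the miss.

Your rats received grain pellets. Food cues commonly reinforce a new response within one session, with no habituation described, so use the ordinary test.

1. After Wednesday's training, use the lever and magazine records to identify sign-trackers, the animals that mainly approach the lever. Write down your comparisons before seeing any pokes.

2. On Thursday, take out the magazine and install both units. Counterbalance the active side within each group so that a side bias cannot pass for learning.

3. Withhold pellets throughout. Program a 2.5-second lever presentation for each of the first three active pokes, then switch to a variable-ratio 2 schedule. Log inactive pokes without any consequence.

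4. Allow 30 minutes from the first active poke. Remove any rat that has made none by 60 minutes.

5. Subtract inactive from active pokes for each rat, then subtract the unpaired mean from the paired mean. This accounts for general activity and the appeal of a lit, moving object. Test the group-by-aperture interaction.

6. Compare sign-trackers with the remaining paired rats, correcting for multiple comparisons. Keep correlations with training behavior within groups. Report lever contacts separately, since approaching a cue does not show that it reinforces poking.

A reliably larger active preference in paired rats answers your question. Laboratories do not all get the same results, so have the students check the individual counts and the confidence interval to see how clearly your setup detects the effect.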